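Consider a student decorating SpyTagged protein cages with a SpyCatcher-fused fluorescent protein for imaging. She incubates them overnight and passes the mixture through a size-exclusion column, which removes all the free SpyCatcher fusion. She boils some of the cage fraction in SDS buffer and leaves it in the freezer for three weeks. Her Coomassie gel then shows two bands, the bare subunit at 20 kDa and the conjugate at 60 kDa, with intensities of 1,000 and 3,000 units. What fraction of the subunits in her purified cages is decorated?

She should use the gel she has and calculate occupancy in the ordinary way. Those three weeks give her no reason to repeat the experiment.

You may hesitate, because there are circumstances in which a stored SpyCatcher sample can mislead you. Boiling in SDS may not stop the reaction permanently, perhaps because some SpyCatcher refolds. If unreacted SpyCatcher and unreacted tag sit together in the tube, more conjugate can accumulate, and the result comes out too high. The evidence is limited, but with such a mixture you would run the gel immediately, or check stored aliquots against fresh ones.

Now look at the order of her operations. The column took away the free SpyCatcher before she boiled anything. She still has empty tags, certainly, but they have nothing to react with. Each SpyCatcher left in the sample has already made its one irreversible bond. Even if it refolds, it cannot make another.

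So let us do the usual densitometry. First, subtract the background and make sure both bands lie within the linear range of the stain and scanner. We will take her numbers as meeting those conditions.

Second, divide each intensity by its molecular mass, because Coomassie signal roughly follows the mass of protein, and we want to count molecules. The conjugate gives 3,000 divided by 60, which is 50. The bare subunit gives 1,000 divided by 20, which is also 50.

Third, divide the conjugate's share by the total. In symbols, that is (C/Mc)/(C/Mc + U/Mu), where C and U are the conjugate and bare intensities, and Mc and Mu are their masses. We get 50 out of 100.

She reports that about half the subunits in her purified cages are decorated. That is a proper estimate, with the normal uncertainty of staining and densitometry, and she can go on to her imaging.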